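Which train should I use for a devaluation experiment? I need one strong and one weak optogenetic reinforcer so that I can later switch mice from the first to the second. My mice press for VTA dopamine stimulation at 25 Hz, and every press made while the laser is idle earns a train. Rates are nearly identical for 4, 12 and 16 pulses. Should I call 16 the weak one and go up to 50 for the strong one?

You may already have your pair, hidden because the mice cannot press any faster. Before choosing, retest without cues, leaving presses unrewarded for 1 s after each train ends. Pick one train that sustains pressing and one that supports clearly less.

Pilot that delay, since evidence is sparse and varies by lab: 3 s can suppress mice across trains, while rats can manage 20 s. Try 5–10 presses per reward too. That can separate frequencies in rats, but is unproven for durations, and heavier requirements can collapse responding.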